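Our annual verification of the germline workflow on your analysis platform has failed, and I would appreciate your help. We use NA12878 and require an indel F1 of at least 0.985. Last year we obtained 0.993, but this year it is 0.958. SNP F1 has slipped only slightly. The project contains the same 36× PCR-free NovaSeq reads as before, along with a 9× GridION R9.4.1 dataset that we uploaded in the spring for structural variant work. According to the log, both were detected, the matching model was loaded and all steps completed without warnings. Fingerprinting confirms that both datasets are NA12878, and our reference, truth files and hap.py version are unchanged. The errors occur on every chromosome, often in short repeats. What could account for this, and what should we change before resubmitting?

The likeliest cause is the GridION dataset. The log suggests that the workflow detected it and switched from short-read calling to a combined model. R9.4.1 reads make systematic indel errors in homopolymers and short repeats, and at 9× they can degrade an otherwise excellent Illumina result, even with a model trained for those depths. That fits the genome-wide errors and largely preserved SNP score, and it would not necessarily trigger a warning.

Not every combined caller behaves this way, so confirm it first. I would proceed in this order:

1. Create a project containing only the NovaSeq reads and rerun the same workflow version, checking that the log names the short-read model. An indel F1 near 0.993 would confirm that the combined analysis is responsible.

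2. If the score recovers, restrict small variant calling to Illumina and keep the GridION data in a separate project for structural variants. Set the inputs and model explicitly wherever possible.

3. If it does not recover, compare the workflow, aligner, caller and filter settings with last year's, and rerun with those versions. Also put last year's VCF through today's hap.py command. Failure to reproduce 0.993 would point to the benchmarking options or target regions. Should the difference remain unexplained, send us both logs and hap.py summaries.

4. If you want combined calling, validate it as a separate method against Illumina alone. The model should be trained for R9.4.1, your basecaller and similar depths, but do not count on that to restore your score. Raising Nanopore depth to about 30× may improve SNPs and duplicated regions while still leaving genome-wide indels worse. R10.4.1 data with a suitable model would be a better starting point, with its own validation.

I would keep the 0.985 threshold and the repeat regions as they are. For resubmission, retain the failed run and document the cause, corrective action and passing rerun, ideally with indel precision and recall split by the GIAB repeat stratifications.

Please also check whether any patient or production projects have contained both data types. They may have switched models in the same way, and their indels would need reanalysis.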